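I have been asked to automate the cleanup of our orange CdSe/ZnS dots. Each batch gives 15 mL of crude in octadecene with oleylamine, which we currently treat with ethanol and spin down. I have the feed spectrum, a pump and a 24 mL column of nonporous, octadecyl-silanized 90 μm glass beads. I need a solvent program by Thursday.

My first thought is to keep the ethanol, but what would hold the dots? Flocs do not cling to these beads by themselves, and ethanol leaves less oil on them. I need that oil, because it carries the dots as a film on the glass. So I will load with methanol, in which it stays a separate phase.

I will first shake crude, beads and methanol under ultraviolet light, looking for glowing beads. A dye pulse will give me VE, the volume that elutes 99.5% of its integrated signal.

After conditioning with methanol, I will feed 2 mL of crude alongside methanol at up to 10 mL/min, keeping the band within three quarters of the bed. Next come 2 VE of methanol. Only then will I use ethanol, the stronger extractant, for 0.5 VE, or less if dots escape. Hexane will release the product.

I expect roughly 80% recovery, but that rests on one formulation, so I will compare dilution-corrected first-exciton absorbance times volume in product and feed.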